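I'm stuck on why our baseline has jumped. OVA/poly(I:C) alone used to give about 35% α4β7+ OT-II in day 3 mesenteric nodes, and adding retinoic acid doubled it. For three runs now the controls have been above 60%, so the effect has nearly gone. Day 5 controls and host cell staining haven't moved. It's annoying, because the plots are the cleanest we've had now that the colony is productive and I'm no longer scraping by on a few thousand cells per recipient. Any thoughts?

My best bet is that you're transferring more cells. Going from a few thousand OT-II cells to 50,000 or more raises the α4β7+ fraction in day 3 mesenteric nodes, leaving retinoic acid less room to add to it. The effect fades by day 5, which fits your unchanged controls then. Stable host staining argues against a detection problem.

1. Plot your past baselines against cells transferred.
2. Using one donor pool, compare the old dose, the current dose and an intermediate, with and without retinoic acid, on day 3. If the low dose restores the gap, standardize on it and acquire the whole sample, pooling mice if necessary.
3. If all doses stay high, check for a new poly(I:C) lot, ovalbumin lot or chow, and compare with the old one.

Failing that, try reading out the retinoic acid effect on day 2 or 5, when controls may leave more room for an increase.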